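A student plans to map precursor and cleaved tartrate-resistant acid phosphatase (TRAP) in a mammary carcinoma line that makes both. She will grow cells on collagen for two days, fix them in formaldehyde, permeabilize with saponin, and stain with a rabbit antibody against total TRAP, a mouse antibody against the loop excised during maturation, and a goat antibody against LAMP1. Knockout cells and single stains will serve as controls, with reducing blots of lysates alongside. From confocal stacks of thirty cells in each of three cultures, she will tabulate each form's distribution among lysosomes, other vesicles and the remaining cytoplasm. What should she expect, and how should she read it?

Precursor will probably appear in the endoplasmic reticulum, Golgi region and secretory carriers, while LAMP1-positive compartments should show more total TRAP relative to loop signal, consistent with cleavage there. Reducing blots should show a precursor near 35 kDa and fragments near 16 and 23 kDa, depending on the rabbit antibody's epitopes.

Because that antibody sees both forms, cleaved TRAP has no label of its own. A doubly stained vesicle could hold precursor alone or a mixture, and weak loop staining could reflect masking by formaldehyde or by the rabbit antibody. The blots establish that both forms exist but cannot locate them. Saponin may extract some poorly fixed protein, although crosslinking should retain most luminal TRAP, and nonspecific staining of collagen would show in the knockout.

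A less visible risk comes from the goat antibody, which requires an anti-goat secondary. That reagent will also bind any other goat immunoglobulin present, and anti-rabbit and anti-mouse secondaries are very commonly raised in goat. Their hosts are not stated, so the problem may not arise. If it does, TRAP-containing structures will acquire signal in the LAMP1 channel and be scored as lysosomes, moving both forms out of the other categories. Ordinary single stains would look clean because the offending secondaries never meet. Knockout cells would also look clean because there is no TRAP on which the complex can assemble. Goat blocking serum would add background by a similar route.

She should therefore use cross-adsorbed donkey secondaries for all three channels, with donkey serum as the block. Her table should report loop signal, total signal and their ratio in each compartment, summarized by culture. Before giving that ratio a meaning, she should ask what the same vesicles would look like if none of their TRAP were cleaved. An intact loop hidden by folding, a binding partner or fixation would also give total staining with little loop staining, and this could happen in some compartments only. The knockout has no precursor to hide, and the blot unfolds the protein, so neither separates a hidden loop from a missing one.

She should find cells that carry TRAP into vesicles but show only precursor on a reducing blot, then stain and image them exactly like her own line. If their vesicles are also poor in loop signal, the mismatch cannot identify cleavage. If the gap appears only in cells that make the cleaved form, that assignment gains support, and blotting isolated vesicles could confirm it. Should the control be unavailable or show the same gap, she should report TRAP without an accessible loop, which could be cleaved enzyme, masked precursor or both.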